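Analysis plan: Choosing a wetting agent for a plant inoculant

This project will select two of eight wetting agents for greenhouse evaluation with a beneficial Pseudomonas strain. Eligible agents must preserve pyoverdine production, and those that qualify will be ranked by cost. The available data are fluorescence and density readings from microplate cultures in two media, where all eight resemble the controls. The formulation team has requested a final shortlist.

Before ranking, we will retest all eight agents in flasks filled to one-tenth capacity and shaken at 180 rpm, alongside matched plates. Restricted aeration in wells may conceal losses exceeding half of production, even when media agree, so an inhibitor could otherwise be shortlisted. Whether this strain behaves that way is unknown.

Each format will have its own solvent controls and three biological replicates. We will calculate treated-to-control ratios of blank-corrected fluorescence per unit density. Agents will qualify only if confidence intervals in both formats exclude a prespecified meaningful loss.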